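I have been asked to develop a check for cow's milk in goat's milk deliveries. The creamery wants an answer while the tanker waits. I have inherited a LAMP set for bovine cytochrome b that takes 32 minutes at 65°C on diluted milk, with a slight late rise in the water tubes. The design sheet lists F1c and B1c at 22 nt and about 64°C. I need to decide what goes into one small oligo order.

I should order a ladder of four inner primer pairs, cutting F1c and B1c back together from their 5′ ends. My targets are 17 nt at 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C, all approximate and calculated for the stem by itself. If this mitochondrial stretch is AT-rich, I will keep a few more bases.

My instinct was to fine-tune around 65°C, but that would skip the region where reactions often get quicker or quieter. A stem pairs with its own strand, so the calculator probably undersells its stability.

The other primers, F2 and B2 can stay put. After a strict dimer check on the full oligos, I will watch replicate positives and water tubes for 90 minutes. I cannot predict the best rung from its neighbors, so all get tested. The worst water tube sets each pair's grade, and speed breaks ties. If all are dirty, I change sites.

Support for these lengths is narrow, so I will finish with about 20 pure goat samples and dilutions of cow's milk in goat's milk.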